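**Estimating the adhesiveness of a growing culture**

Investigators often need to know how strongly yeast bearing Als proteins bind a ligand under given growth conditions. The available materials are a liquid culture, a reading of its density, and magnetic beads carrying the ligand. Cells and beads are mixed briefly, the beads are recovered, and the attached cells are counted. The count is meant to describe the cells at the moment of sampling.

Most workers would begin by washing the cells into assay buffer, perhaps taking care not to vortex. Yet pelleting and gentle resuspension supply enough force to activate an Als adhesin, and a single cycle can inflate binding by more than half.

Instead, make the exchange unnecessary by growing cells in buffered medium and assaying them in it. Sacrifice a separate aliquot for density, swirl lightly, and slowly dispense 1 mL per tube. Add about one bead per ten cells and shake near 170 rpm for a constant interval not exceeding ten minutes, as prolonged shaking is itself activating. Recover the beads, rinse once gently, and release the cells in 1 M NaOH for twenty minutes. Remove the beads and count by calibrated OD600.

Where another buffer is unavoidable, perform a mock exchange into the culture's own medium and require agreement with never-centrifuged cells, using triplicates from at least two cultures. The effect's magnitude is uncertain for other strains and adhesins. Washing remains appropriate when a standardized activated state is wanted.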